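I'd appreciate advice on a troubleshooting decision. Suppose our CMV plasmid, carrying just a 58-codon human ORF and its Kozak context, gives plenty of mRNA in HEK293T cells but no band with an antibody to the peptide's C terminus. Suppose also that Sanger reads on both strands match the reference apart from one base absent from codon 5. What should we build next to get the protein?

Rebuild the same insert with that base restored. RNA without protein can call for the native leader with its upstream AUGs mutated, as it does for a correctly cloned SEP53BP1 ORF in these cells. Your deletion, however, shifts the reading frame at codon 5. The plasmid no longer encodes your peptide or its epitope, and no leader can change that. Correct it by site-directed mutagenesis, sequence the whole insert, and repeat the transfection and blot with the repaired clone.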